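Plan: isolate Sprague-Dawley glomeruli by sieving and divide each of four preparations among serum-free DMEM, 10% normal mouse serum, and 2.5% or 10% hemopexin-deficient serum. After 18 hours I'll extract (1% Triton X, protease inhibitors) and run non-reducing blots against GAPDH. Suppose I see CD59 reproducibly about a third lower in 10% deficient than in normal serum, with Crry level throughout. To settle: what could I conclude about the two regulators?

Detergent extraction and blotting work most simply on dispersed cells whose proteins dissolve readily. Glomeruli are small pieces of matrix-rich tissue that have been pushed through a mesh, and the two targets are attached differently: Crry spans the membrane, whereas CD59 has a GPI anchor. The method assumes that both survive isolation and are recovered consistently between treatments.

Sieving could damage surface cells and lose some CD59. However, shear does not selectively cleave a covalent GPI anchor, and each preparation is divided only after sieving. Any initial loss is therefore shared by all arms. To create a one-third difference, it would have to fall repeatedly on the portion later assigned to deficient serum, which is implausible. Level Crry also argues against a general loss of membrane in that arm.

Extraction deserves more thought, because GPI-anchored proteins partly resist cold Triton and can be discarded with the pellet. A constant fractional loss cancels in the comparison. To explain the result, deficient serum would have to shift a further third of the otherwise soluble CD59 into the insoluble fraction. That is possible, but nothing here particularly predicts it, and both arms contain the same concentration of mouse serum. Blotting an SDS-solubilised pellet once would check it. Non-reducing conditions suit these disulphide-rich proteins, whose epitopes often depend on folding.

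The reasonable conclusion is that the regulators respond differently: after 18 hours, glomeruli in 10% hemopexin-deficient serum contain about a third less extractable CD59 than those in normal serum, most likely reflecting lower abundance, while Crry shows no detectable change. The serum-free arm will indicate whether normal serum raises CD59 or deficient serum lowers it. The blots do not distinguish reduced synthesis from shedding or degradation, or establish weaker complement protection, and assigning the effect specifically to hemopexin or unbound heme would require adding hemopexin back.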